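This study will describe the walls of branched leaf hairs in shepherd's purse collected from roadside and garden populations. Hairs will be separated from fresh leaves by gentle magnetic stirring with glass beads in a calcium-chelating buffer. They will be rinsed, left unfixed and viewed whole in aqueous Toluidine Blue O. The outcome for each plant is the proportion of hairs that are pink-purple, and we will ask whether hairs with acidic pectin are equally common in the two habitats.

Staining time will be settled before habitats are compared. In Arabidopsis, five minutes suits vortexed trichomes, but stirred ones need about an hour, probably because intact cells are less permeable. Early paleness could therefore be mistaken for missing pectin. That timing is not established for shepherd's purse, so we will start from an hour and check both populations at 5, 30, 60 and 120 minutes, with vortexed hairs as a dye control. All samples will receive identical stirring and one staining time at which both stained fractions have plateaued. Pale hairs will remain in the denominator.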